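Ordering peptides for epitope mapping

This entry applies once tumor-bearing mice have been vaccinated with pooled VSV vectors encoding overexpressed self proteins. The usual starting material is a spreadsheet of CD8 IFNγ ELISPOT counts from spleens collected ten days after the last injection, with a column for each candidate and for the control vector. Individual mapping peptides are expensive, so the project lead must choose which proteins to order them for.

These counts come from divided doses read on an antiviral schedule, when self-antigen responses may still be too small to see.

1. Mark early negatives as unresolved, because they can turn positive over the following weeks.
2. Assay another cohort about 30 days after dosing, with matched vector controls, since background can shift too.
3. Recheck remaining negatives singly at full dose, because pooling can delay detection.
4. Order for proteins that specifically exceed the late controls. The best day is poorly established, so follow rising borderline counts longer.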